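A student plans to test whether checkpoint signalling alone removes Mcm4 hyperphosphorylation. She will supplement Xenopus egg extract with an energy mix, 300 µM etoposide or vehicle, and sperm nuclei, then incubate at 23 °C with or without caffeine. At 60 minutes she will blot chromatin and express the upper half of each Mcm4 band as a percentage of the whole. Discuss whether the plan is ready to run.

Unequal loading is the familiar objection, but a ratio taken within each band largely removes it. More serious is the assumption that drug and control differ in only one process. A compound with a second route to the outcome yields a net effect that cannot be assigned to either route. Thus the methanogen inhibitor BES can also stimulate methane production in lake water, possibly through photosynthetic bacteria, so that subtraction underestimates methanogens.

Here the error would run the other way, since both actions lower phosphorylation. The checkpoint recruits the phosphatase PP1. Meanwhile etoposide, present during sperm decondensation, can trap topoisomerase II, restrict nuclear growth and reduce bound Cdc7 kinase by a checkpoint-independent route. Cdc7 normally has capacity to spare, so the Mcm4 shift probably disappears only when both occur. Caffeine would restore it, and she would mistake a necessary cause for a sufficient one.

The plan needs revising. She should add etoposide about 30 minutes after the sperm, once microscopy shows nuclei, and establish that it still activates the checkpoint. As results elsewhere are mixed, she should retain 0- and 15-minute additions for comparison, each with and without 5 mM caffeine. At 40, 60 and 90 minutes after sperm addition, she should measure nuclear size and blot for topoisomerase II, Cdc7, PP1 and Mcm4. Sufficiency should be judged only in samples whose nuclei and Cdc7 are normal.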